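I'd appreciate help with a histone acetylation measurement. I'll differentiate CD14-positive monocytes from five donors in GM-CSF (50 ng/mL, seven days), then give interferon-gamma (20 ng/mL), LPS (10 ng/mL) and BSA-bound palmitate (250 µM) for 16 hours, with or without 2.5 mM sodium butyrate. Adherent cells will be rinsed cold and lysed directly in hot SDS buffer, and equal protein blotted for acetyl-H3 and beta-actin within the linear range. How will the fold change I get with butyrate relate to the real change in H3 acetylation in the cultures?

Let's start with what this blot relies on. It grew up on cultured cell lines, where histones dissolve completely, enzymes stop at lysis, and actin tracks cell number. Do our macrophages qualify?

They are rich in proteases, and butyrate inhibition reverses on washout, so a slow, mild extraction could lose signal. But a quick cold rinse followed by hot SDS stops proteases and deacetylases and releases histones from chromatin. Provided we shear the DNA and load the whole lysate, little escapes. Actin per nucleus would also have to shift substantially to rival a likely severalfold acetylation change. That is improbable over 16 hours in nondividing cells sharing the same stimulation, and a total H3 blot would confirm it.

Could butyrate kill cells and leave us unrepresentative survivors? We would need heavy loss, concentrated in cells with distinctly different acetylation. Differentiated macrophages generally tolerate low millimolar butyrate overnight, both arms receive the palmitate and LPS, and deacetylase inhibition acts directly across the population. Modest detachment would barely move our ratio.

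So we should see an increase, probably severalfold, that tracks the real change in bulk H3 acetylation at the sites our antibody recognises, within ordinary blotting error. We can run it as planned, comparing each donor with their own control.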